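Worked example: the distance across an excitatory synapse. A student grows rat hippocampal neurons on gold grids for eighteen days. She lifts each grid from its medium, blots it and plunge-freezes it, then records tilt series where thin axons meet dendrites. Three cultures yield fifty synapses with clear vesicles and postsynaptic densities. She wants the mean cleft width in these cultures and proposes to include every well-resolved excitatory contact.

Her proposal is sound. The history of a specimen matters because homogenization can leave a terminal attached to only an open fragment of postsynaptic membrane. Limited evidence suggests that such clefts can be about 30% wider than intact ones, despite a normal-looking density. In homogenized material, one therefore measures terminals with sealed postsynaptic compartments separately as a control.

These neurons, however, were frozen whole where they grew. No isolation step tore the postsynaptic membranes from their cells, so the ordinary analysis applies.

She should orient each volume so that the two membranes are seen edge-on, measure their perpendicular separation at regular intervals along the density, and average those readings to obtain one width per synapse. She then calculates a mean for each culture and reports the overall mean with the variation among cultures. The report should name the landmarks, since distances between bilayer centers exceed those between facing surfaces by about 4–5 nm. The result describes intact cultured synapses and needs no adjustment for isolation.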